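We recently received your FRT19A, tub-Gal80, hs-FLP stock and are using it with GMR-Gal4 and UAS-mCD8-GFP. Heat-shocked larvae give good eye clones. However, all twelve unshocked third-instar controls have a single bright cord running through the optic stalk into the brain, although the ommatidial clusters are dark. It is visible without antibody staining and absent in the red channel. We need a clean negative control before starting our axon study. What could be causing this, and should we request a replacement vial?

The cord is almost certainly Bolwig's nerve, and you shouldn't need a replacement vial. This nerve carries the larval photoreceptor axons across the eye disc and through the optic stalk. GMR-Gal4 is active in those cells from embryogenesis, and probably escapes Gal80 enough for stable mCD8-GFP to accumulate. The dark ommatidia show that Gal80 is working in the disc, and leaky FLP would give variable clones rather than the same cord in all twelve animals.

To establish your negative control:

1. Dissect a few unshocked larvae with the mouth hooks attached. The cord should continue forward past the disc to Bolwig's organ, beside the mouth skeleton, and end centrally in the small larval optic neuropil.

2. Counterstain with 24B10 in far red. The lamina plexus and medulla array should stain but lack GFP. If you amplify GFP, use a chicken or rabbit antibody, since 24B10 is a mouse monoclonal.

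3. Image shocked and unshocked females at identical settings, as only females can form FRT19A clones. Count a control as clean when the ommatidia and their axons are dark.

Exclude the nerve from scoring in every group, following it through the stack because it can resemble an overshooting bundle in projections. Should scattered ommatidial clones appear in later controls, rear both groups at 18 to 22°C to reduce hs-FLP leak.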